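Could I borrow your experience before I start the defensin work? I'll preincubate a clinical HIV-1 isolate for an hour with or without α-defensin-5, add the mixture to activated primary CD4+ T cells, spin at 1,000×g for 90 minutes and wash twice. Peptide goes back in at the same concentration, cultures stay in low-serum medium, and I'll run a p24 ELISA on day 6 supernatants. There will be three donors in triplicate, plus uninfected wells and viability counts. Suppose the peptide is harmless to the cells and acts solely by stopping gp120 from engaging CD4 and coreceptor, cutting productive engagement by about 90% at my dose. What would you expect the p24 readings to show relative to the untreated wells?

Let's see, cutting productive engagement by 90% should leave about a tenth as many infected cells in the first round. Could the spin let virus fuse without its receptors and dodge the peptide? I don't see how. Spinning at 1,000×g increases contact with cells and can make them more permissive, but fusion still needs CD4 and coreceptor to trigger gp41. Both arms get the same spin, and the step you're blocking remains essential.

The washes then remove most input p24, and you replace the peptide, so new virus faces the same block. Six days allows roughly two to four rounds, which should compound the difference. Cell-to-cell spread, or untreated cultures running short of targets, would limit that compounding, so I wouldn't simply multiply tenfold for each round.

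Absolute yields will vary between donors, so normalise each to its own control. I'd expect much lower p24 in all three, roughly a tenth of untreated or less, and quite plausibly around 1%, with good viability and uninfected wells at background.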